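Dear student,

To follow up a hit from a yeast deletion library, one usually remakes the knockout and repeats the assay. Sometimes the new strain dies under a drug that the library copy tolerates, probably because many rounds of growth have favoured compensating mutations. Whenever an alteration hurts, its least affected descendants tend to be the ones we end up studying. That brings me to your plan.

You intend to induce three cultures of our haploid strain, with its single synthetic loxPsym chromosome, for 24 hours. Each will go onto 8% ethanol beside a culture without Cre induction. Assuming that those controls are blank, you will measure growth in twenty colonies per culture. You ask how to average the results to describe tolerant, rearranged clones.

Your sample also passes through injury and regrowth before you see it, which gives uninjured cells a head start. Recombination is the handicap here, and cells that never recombine probably benefit as the compensated mutants do. They can be present from the first induction, so remaking the strain won't help. More than half your colonies may be unrearranged, and all three averages would credit their growth to rearrangements.

Blank controls do not make those colonies rearranged. They show only that induction was needed, and why unrearranged cells need it remains a puzzle. Put in the reporter that Cre flips from Ura+ to Leu+, and leave leucine out of the ethanol agar. Since it records only Cre activity, check random isolates by PCR across loxPsym sites and sequence several negatives. Report each culture's estimated rearranged fraction, and calculate its mean growth from confirmed clones alone.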